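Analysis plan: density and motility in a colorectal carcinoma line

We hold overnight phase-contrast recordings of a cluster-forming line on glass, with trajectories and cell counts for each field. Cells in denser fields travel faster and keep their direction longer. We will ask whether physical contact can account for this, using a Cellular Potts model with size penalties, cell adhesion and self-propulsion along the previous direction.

**Primary validation.** Matching speed curves could mislead us, because simulated cells may disintegrate and interpenetrate instead of blocking each other. We will therefore run every density with and without enforced connectivity, holding other settings fixed. We will inspect individually coloured cells and report the proportion with multiple components at each density, corrected for periodic boundaries.

**Sensitivity.** We will verify isolated-cell motility under the constraint and recalibrate where necessary. As the artefact's magnitude is uncertain, the comparison will span plausible propulsion and contact parameters.

**Decision rule.** Any acceleration lost along with fragmentation will be classed as artefactual. Acceleration in intact cells will be traced by deleting model terms individually.

**Comparison with recordings.** At observed densities, after equilibration, we will measure speed over 50 Monte Carlo steps. We will fit the autocorrelation of unit headings to φ·exp(−τ/τp), excluding zero lag and checking fit quality. Both speed and persistence time τp must rise. Clustering and alignment will be secondary outcomes.

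**Interpretation.** Microscopy will guide any extensions. Success will establish that contact can suffice, leaving soluble signals for experimental testing.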